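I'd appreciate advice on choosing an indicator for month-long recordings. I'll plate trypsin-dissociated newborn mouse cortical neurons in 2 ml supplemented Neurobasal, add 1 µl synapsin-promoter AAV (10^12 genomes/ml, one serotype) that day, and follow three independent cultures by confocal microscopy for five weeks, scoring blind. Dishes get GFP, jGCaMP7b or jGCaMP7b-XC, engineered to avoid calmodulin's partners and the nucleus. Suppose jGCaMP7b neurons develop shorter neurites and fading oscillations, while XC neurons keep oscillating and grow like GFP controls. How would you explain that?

Let's start with what each dish contains. All three get the same serotype, promoter and dose, so GFP accounts for infection and making a foreign protein. Both indicators add calcium binding. Ordinary jGCaMP7b also has a calmodulin domain that can engage the neuron's own proteins, and it tends to accumulate in the nucleus over time. Those are the properties XC was built to remove.

Before we credit the design, could XC be gentler just because there is less of it? Equal genomes don't guarantee equal protein, and less indicator would also mean less calcium buffering. But we would need a shortfall large enough to take neurons from obvious damage to GFP-like growth for five weeks, while leaving enough sensor to record. With matched delivery and the same sensor core, a modest difference is plausible, but we have no particular reason to expect a large one. Anti-GFP staining, which recognises both indicators regardless of calcium, would let us compare cells at similar expression if we wanted to quantify this.

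Could the fading oscillations instead reflect bleaching or normal maturation? XC cultures are the same age and carry the same fluorophore, so under the same imaging they should fade too. The accompanying loss of neurite growth also points towards unhealthy cells, although poorly responsive accumulated sensor may add to the fading.

So our best explanation is that prolonged jGCaMP7b expression interferes with native calmodulin signalling. Its calmodulin domain can perturb L-type CaV1 channels and their coupling to CREB-dependent transcription, with nuclear accumulation adding to the disruption. That impairs neurite growth and maintenance, and with them the network activity behind the oscillations. XC shields that domain and stays in the cytoplasm, so it reports calcium with much less interference. We haven't separated the contributions of those two modifications or measured the pathway directly, but we don't need to for this choice: use jGCaMP7b-XC for the month-long recordings.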